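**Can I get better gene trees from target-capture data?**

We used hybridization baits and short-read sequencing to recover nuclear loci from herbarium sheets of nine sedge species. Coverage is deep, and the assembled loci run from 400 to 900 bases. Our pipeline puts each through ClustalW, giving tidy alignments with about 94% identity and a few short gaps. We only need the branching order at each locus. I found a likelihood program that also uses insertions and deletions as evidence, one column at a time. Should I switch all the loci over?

**Best answer:** Your columns come from ClustalW, and deep coverage cannot make them homologous. Even at 94% identity, it can collapse gaps into mismatches, which an indel model explains with false histories. Keep gaps as missing for branching order, expecting an edge of a few percent. Relative branch lengths may still benefit from modeling indels.

The evidence is limited to small simulations. To check, simulate similar loci, strip their gaps, realign with your pipeline, and count how often each treatment recovers the true topology. Decide from those realigned results, since true alignments flatter the indel model.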